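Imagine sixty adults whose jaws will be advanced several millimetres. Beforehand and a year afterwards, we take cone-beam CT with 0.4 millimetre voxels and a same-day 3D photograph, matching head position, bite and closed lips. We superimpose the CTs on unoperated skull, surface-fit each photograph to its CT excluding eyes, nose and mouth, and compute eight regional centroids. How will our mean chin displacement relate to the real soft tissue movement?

The measured displacement depends on two links: each photograph is fitted to its own same-day CT, and the two CTs are joined through unoperated skull. Because the postoperative photograph is fitted to skin that has already moved, the fit does not subtract the surgical change. The skull supplies the common reference.

Misalignment between instruments is the first possible source of error. Matching head position, bite and lip closure makes the two surfaces very similar, and excluding the eyes, nose and mouth removes the least reproducible areas. The remaining broad, curved surface constrains the fit well. With 0.4 millimetre voxels, a rough allowance is a few tenths of a millimetre per registration, or about 0.5 to 1 millimetre for an individual's displacement. Across sixty adults, the random part shrinks to around 0.1 millimetre. A constant offset between CT and photographic skin largely cancels on subtraction. To create or conceal the advancement, an error would have to reach millimetres, share a direction across patients and differ between visits, and nothing described suggests that.

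A second consideration is that a centroid summarises a region and does not track individual skin points. It can miss sliding along the surface and will differ somewhat from movement at the most prominent point. However, the chin pad follows the underlying bone closely and moves mainly forwards as a unit, so with consistently defined regions this difference should be small relative to several millimetres. By one year, swelling should also have essentially resolved.

The mean chin displacement should therefore closely match the real average soft tissue movement of that region, probably within a few tenths of a millimetre, without substantial inflation or attenuation. It represents the net change at one year, including any relapse.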